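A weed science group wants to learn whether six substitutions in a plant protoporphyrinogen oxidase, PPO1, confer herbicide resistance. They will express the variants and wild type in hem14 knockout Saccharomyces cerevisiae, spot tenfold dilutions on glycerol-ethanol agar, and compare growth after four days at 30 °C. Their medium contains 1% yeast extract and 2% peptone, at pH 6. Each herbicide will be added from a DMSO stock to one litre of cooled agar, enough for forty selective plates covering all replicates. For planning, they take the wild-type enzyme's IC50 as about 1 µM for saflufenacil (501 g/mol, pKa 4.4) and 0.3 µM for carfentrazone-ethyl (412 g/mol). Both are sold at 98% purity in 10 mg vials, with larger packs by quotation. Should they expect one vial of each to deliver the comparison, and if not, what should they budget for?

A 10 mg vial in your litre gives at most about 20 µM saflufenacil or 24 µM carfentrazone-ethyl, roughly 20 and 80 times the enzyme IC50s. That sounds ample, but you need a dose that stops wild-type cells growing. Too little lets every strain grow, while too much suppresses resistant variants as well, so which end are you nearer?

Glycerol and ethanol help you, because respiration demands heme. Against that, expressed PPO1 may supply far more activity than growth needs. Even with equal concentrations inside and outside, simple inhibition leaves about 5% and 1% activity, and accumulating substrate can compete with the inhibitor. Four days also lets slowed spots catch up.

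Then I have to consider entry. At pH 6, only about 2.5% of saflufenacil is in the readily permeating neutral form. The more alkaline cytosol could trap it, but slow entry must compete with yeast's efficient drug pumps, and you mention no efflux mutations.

Acidifying the agar should tilt that competition toward entry, so could you simply run everything in acid and make the vials suffice? For saflufenacil, pH 3 would raise the neutral share to about 96%, making 20 µM look promising. But that assumes the concentration at the enzyme approaches the one outside, which is untested. For the neutral carfentrazone ester, I would have predicted little effect of pH.

On both points the answer is empirical, and reasoning would not have found it. In this kind of yeast assay, saflufenacil does work better at pH 3, yet the working dose is still around 500 µM. Carfentrazone loses activity there and works near pH 6 at around 100 µM. You therefore need separate media, containing about 250 mg and 41 mg per litre, and one vial of each falls well short.

Budget for 500 mg of saflufenacil for pH 3 plates, adding the acid after autoclaving, and 100 mg of carfentrazone-ethyl for pH 6 plates. Your enzyme and promoter may move these doses, so confirm them with a small wild-type titration at each pH, including zero herbicide at matched DMSO. Inspect the agar for precipitate, particularly with the poorly soluble ester, before pouring the full litres.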